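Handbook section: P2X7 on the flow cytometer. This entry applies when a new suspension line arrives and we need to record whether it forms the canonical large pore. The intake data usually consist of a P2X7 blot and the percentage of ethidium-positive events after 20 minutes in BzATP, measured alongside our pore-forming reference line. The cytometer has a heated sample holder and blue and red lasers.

1. Prepare separate ethidium and TO-PRO-3 tubes for both lines. Cells can equal the reference with ethidium yet exclude the larger dye.
2. Include vehicle, BzATP, and BzATP plus selective antagonist, to tie entry to P2X7.
3. Acquire continuously for at least 20 minutes at 37°C, because endpoints hide delayed entry.
4. Gate above each dye's vehicle mean plus three standard deviations to discount background, then compare percentages and onsets.
5. Record a canonical pore only if both dyes show antagonist-sensitive entry. If TO-PRO-3 enters only the reference, record ethidium permeability without a detectable large pore under these conditions.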